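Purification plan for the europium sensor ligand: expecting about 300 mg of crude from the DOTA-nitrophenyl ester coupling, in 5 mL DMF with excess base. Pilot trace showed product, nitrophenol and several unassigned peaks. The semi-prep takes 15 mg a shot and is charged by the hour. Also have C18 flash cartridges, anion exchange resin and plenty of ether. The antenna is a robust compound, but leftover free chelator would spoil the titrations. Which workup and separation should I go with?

I'd precipitate with ether and then run C18 flash, saving the semi-prep for mixed fractions. Doing it all by HPLC would take at least 20 injections.

First check the unknowns by LC-MS. Any at product plus 121, 242 or 363 Da are probably nitrophenyl esters of your conjugate, which heat turns into more product. If they're present, stir the mixture at 70 °C for about 3 hours before concentrating, while the base is still there, and check that they've gone. If they survive further heating, try an aliquot in water at pH 10 to 11 for a few hours.

Concentrate the DMF to 1 to 2 mL, drip it into 40 mL of cold ether, centrifuge and wash twice. This removes most of the DMF, base and nitrophenol, but free DOTA precipitates with your product. Keep the supernatant until you've checked it.

Dissolve the pellet in water, acidify to pH 2 to 3 with TFA and load onto a 12 to 30 g cartridge. Wash with at least five column volumes of 2 to 5% acetonitrile containing 0.1% TFA to remove DOTA, then run to 50% over about 20 volumes. Residual nitrophenol is colourless in acid, so spot fractions into base to find it. I'd skip anion exchange unless the product isn't retained on C18, since both chelators bind the resin.

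Free DOTA is nearly invisible by UV, so check for m/z 405 before pooling, and repeat the cartridge if it persists. Use metal-free water throughout, and determine the ligand content by quantitative NMR before titrating, as the solid will contain TFA and water.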